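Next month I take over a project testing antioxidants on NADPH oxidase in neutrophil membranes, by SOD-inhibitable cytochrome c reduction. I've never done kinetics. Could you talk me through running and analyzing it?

Start by getting a steady control rate. Use membranes from PMA-stimulated neutrophils, since resting membranes need cytosol, GTPγS and an activator such as SDS.

Mix 5 to 20 µg protein with 100 µM cytochrome c in pH 7 phosphate buffer at 25 °C. Start with 200 µM NADPH and read 550 nm for five minutes, pairing each condition with 300 U/mL SOD.

Subtract the SOD slope from the initial linear slope, then divide by 21.1 per mM per cm and your path length. Check that doubling protein doubles the rate. Fit eight concentrations for an IC50 across three preparations, with matched solvent and diphenyleneiodonium as the positive control.

Antioxidants can reduce cytochrome c directly or scavenge superoxide, and subtraction may not correct for this. Before fitting, plot the total and SOD-insensitive rates beside their difference. If the background rises while the total holds, suspect interference. Run membrane-free blanks and a xanthine/xanthine oxidase counterscreen, and confirm true inhibition by NADPH or oxygen consumption.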